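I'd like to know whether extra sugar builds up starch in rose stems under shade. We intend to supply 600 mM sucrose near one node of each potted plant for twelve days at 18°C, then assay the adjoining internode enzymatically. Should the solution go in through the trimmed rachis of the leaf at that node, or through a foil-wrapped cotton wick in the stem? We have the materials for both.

Think about where the liquid spends its time. With one method it stays in bulk until it enters the tissue, while with the other it first creeps along a thread, carrying a heavy load of solute. Thin films give up water readily, and an already strong solution has relatively little to spare before solids appear. Part of the load can therefore be stranded in transit.

For you, that would mean sucrose sitting on the cotton while your records credit it to the internode. Any starch response would tend to be understated, and you could end up claiming that shaded stems have little capacity for storage when they had little to store.

Foil is no guarantee. On roses, even protected wicks can develop crystals once the sugar reaches 300 mM, presumably through evaporation. The amount lost isn't known, so you couldn't correct for it afterwards, and a weaker solution would be a poorer test of storage.

Stay at 600 mM (205 g/L) and take the rachis route. Leave only the two basal leaflets, and plunge the newly cut tip into a full 1.5 mL tube supported beside the leaf. Keep it topped up. On day seven, remove a further 0.5 cm and reimmerse at once. Delivery is less well established beyond day eight, so weigh the tubes against an evaporation blank through to harvest, and recut whenever uptake stalls.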